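A band appears where a DNA footprinting ladder should have a gap. It marks aminoallyl-dU, a stand-in for thymine that is cut, by an unknown route, in reactions aimed at guanine and adenine. It is easily read as an exposed guanine.

A chlorinated impurity can be similarly misleading. When hydrochloric acid removes a protecting group from a very electron-rich ring, chlorine may take the place of bromine, probably because bromination is reversible. In each case, an unplanned product of the method can pass for information about the starting material.

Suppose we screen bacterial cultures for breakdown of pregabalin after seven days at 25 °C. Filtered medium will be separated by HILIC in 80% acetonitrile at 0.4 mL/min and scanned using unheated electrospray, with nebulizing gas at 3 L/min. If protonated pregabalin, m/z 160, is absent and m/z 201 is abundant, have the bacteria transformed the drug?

Between culture and spectrum lies an energetic step, and such steps can replace an expected form with a new one. The ion at 201 could be the extra band, with acetonitrile supplying 41 mass units much as the acid supplies chlorine. We would then overstate breakdown and invent a metabolite.

Tranexamic acid gives grounds for this suspicion. In an unheated source, raising nebulizing gas and LC flow can leave almost nothing but its acetonitrile adduct, despite greater total signal. Incomplete desolvation probably contributes, yet stronger drying helps only partly.

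To test pregabalin, run a fresh standard through the column. An ion at 201 with the same retention time would implicate the method, and lowering both flows should shift the balance toward 160. If the adduct remains dominant, it need not be eliminated like an impurity: for tranexamic acid it improves the quantification limit roughly sixfold. Measure a skeletal fragment of 201 against a labeled standard's adduct, validate in medium, and compare cultures with sterile controls.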